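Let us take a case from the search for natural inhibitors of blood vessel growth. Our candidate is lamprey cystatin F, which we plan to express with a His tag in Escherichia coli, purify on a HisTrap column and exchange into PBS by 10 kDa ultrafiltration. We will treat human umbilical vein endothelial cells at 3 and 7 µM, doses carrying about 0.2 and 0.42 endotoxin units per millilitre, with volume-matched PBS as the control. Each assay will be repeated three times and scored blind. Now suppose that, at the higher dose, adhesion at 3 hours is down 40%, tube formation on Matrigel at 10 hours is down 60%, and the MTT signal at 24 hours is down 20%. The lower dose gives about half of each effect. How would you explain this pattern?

Let's first ask what else we add along with the protein. Endotoxin rises with dose and is missing from our PBS control, so it could imitate a dose response. But 0.42 EU/mL is roughly 0.04 ng/mL, at or below where these cells begin to respond. Losing 40% of adhesion within three hours would take far more, if endotoxin did it at all.

Imidazole could also follow us from the column. We would need roughly millimolar levels in the well, whereas three tenfold exchanges and dilution into medium would leave roughly tens of micromolar. With a normal exchange, we can set that aside.

Could we simply be killing the cells? The largest effects come early, and a full day later MTT is down only 20%. Death on that scale would hardly explain a 40% adhesion loss at three hours. MTT also reflects cell number and metabolism, so poorer attachment or slower growth could supply the whole decrease, although we can't exclude a little apoptosis.

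So our likeliest explanation is a real, dose-dependent action of cystatin F on endothelial attachment and spreading. Cells must grip and pull on Matrigel to build networks, so a 40% adhesion defect can readily become a 60% loss of tubes, with a smaller cost in growth or survival. Half the effect at 3 µM fits a response that has not yet saturated. We can call this anti-angiogenic activity in vitro, while leaving open whether it works through cysteine protease inhibition.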